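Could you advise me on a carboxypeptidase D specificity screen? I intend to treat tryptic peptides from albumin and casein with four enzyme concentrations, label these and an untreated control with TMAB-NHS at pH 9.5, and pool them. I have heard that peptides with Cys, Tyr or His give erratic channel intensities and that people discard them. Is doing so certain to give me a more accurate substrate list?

Remove every sequence containing Cys, Tyr or His before calling substrates, and remove its unmodified form too. That is your best bet, but an improvement is not guaranteed. The approach is usable without having been shown to do better than keeping everything. What is known from bench work is that these peptides fluctuate between channels regardless of dose, by no established amount, so a dip can pass for cleavage. Some scatter will remain among the others.

Give each concentration a different tag in your second replicate. A real loss will track the enzyme, whereas a reagent effect will track the label.

For each retained albumin or casein peptide, subtract the ratio of treated to control intensity from one. At your highest concentration, use 60% or more for good substrates and 20% to under 60% for weak ones. Many substrates will decline only at that concentration.

Go ahead with the filter, state how many peptides it costs you, and describe the enzyme's preferences for those three residues as untested.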